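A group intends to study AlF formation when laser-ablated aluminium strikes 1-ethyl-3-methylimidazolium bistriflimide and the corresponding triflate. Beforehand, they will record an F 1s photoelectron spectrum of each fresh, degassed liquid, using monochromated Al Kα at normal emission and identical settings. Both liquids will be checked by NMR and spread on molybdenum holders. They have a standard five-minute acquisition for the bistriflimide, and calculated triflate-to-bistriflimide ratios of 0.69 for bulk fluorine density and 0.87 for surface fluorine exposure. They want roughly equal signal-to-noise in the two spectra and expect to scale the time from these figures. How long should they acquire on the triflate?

The two ratios describe different depths. Surface exposure concerns the outermost atoms, which an arriving aluminium atom meets first. F 1s electrons excited by Al Kα leave with about 800 eV and have a mean free path of roughly 2 to 3 nm in an organic liquid. At normal emission, the signal therefore comes from many ion layers.

Could outward-pointing CF3 groups still pull the ratio towards 0.87? Somewhat, since the top layer is weighted most heavily. But orientation mainly rearranges fluorine within the first nanometre, and enrichment at the very surface is partly offset just beneath it. The bulk ratio of 0.69 is the better guide.

How does that translate into time? For a strong peak on a modest background, signal-to-noise grows as the square root of the accumulated peak counts. Matching it takes five minutes divided by 0.69, or about 7.2 minutes. Dividing by the square of the ratio, giving 10.5 minutes, would be appropriate if an unchanged background dominated the noise. That is implausible here, because fluorine is a sensitive element and makes up three of the sixteen non-hydrogen atoms even in the triflate salt. A common background of a tenth of the bistriflimide signal would raise the estimate only to about 7.5 minutes.

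Could clean liquids and identical settings nevertheless give badly matched spectra? Both anions carry fluorine solely in CF3 groups, so each should give one peak of similar width. A spread film is far thicker than the escape depth, and both liquids conduct well enough on molybdenum to make serious charging unlikely. An extra few minutes of monochromated irradiation should add little damage. A trace surface contaminant could escape NMR, but even a ten percent loss of signal would alter signal-to-noise by only about five percent, which is within a rough match.

They should acquire on the triflate for about seven and a half minutes, with the other settings unchanged.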